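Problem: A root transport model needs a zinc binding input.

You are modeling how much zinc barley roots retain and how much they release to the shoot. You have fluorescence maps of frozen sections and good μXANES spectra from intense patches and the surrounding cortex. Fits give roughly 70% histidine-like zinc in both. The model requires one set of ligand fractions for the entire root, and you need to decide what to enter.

**Diagnosis:** The 70% figure is not yet a root average. Microbeam spectra are usable only where zinc is plentiful enough, so your cortex points may be moderately enriched. They can match the patches while a different ligand dominates the root. Collecting more of them will not protect the model from that error.

**Remedy:**

1. **Take the input from bulk XANES.** This matters most. Measure matched roots kept frozen, or use a broad beam on intact roots, and compare the result with the patches. Avoid fresh grinding, which can expose zinc to vacuolar acids.

2. **Check what you sampled.** Mark each point on the map's intensity histogram, allowing for thickness, and label its loading high, moderate or low. Reach dilute areas by counting longer, widening the beam or summing weak spectra.

3. **Calculate coverage.** On a representative map, divide the background-subtracted counts of all pixels in your sampled intensity range by the total. Call this w. For a species with fraction f in that range, f_bulk = w × f + (1 − w) × f_rest, where f_rest is its fraction elsewhere. If w were 0.3, your 70% would allow anything from 21% to 91% overall.

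4. **Fit consistently.** Use the same standards and energy calibration throughout. Zinc histidine has an edge about 1 eV below zinc malate and a lower, broader white line. Check EXAFS distances, expecting Zn–O/N near 1.96–2.03 Å for tetrahedral and 2.06–2.12 Å for octahedral sites. Fitted malate may also represent citrate or hydrated zinc.

5. **Try rebuilding the bulk spectrum from your point spectra.** Success supports your original reading. Failure suggests an overlooked pool or a preparation artifact. Evidence for this effect is narrow, so check a mismatch on intact material.

**If bulk measurement is unavailable:** Report local fits with their loadings, call whole-root speciation undetermined, and run the model across the calculated bounds.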